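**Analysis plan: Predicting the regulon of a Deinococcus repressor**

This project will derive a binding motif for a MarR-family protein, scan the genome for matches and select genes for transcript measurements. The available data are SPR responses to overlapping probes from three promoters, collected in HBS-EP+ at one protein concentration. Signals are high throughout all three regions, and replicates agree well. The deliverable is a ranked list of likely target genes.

Ordinarily, the strongest probes would go straight into motif discovery, but without reductant their signals may reflect protein oxidation. One cysteine per subunit can suffice to mask operators, probably through disulfide-bridged multimers, and every predicted target would inherit that error.

We will therefore check the sequence first. If it contains cysteine, we will remeasure pre-reduced protein with fresh 1 mM DTT in running and dilution buffers, before any change to concentration, salt or competitor. Because this behavior is sparsely documented, we will also size reduced, untreated and peroxide-treated protein by mass photometry. Persistent uniform binding will halt motif discovery while we examine electrostatics, aggregation and surface effects.

Subsequent screens will contain DTT and cover 10, 100 and 1,000 nM, with an unrelated probe. Late, reference-subtracted responses will be divided by Rmax, calculated as captured DNA response × (dimer mass/probe mass) × 0.78. Only selective sites confirmed by truncation will be aligned for the genome scan.

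Any claim of redox regulation will require transcript measurements under oxidant and in a cysteine-to-serine mutant checked for DNA binding.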